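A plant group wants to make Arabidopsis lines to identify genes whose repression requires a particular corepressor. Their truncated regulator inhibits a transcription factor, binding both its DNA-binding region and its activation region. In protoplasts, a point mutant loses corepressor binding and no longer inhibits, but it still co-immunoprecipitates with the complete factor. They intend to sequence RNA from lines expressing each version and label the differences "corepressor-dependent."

**Question 1. Which binding test must come before making the lines?**

Test the two contacts individually. Precipitate the original and mutant regulators with the complete factor and with versions lacking one bound region at a time. Check inputs, and confirm that the original regulator binds each shortened factor. Use exactly the truncated regulator that inhibited in protoplasts, because a mutation's side effects can vary with the surrounding protein.

The existing blot is insufficient because either contact might sustain recovery of the complete factor. If the mutant has also let go of the DNA-binding region, genes could change simply because the factor can reach DNA again. Sequencing more plants would not correct the resulting labels.

**Question 2. How can the group find out which interactions produce inhibition?**

They should disable each factor-binding surface separately and repeat the reporter assay. Persistent inhibition shows that the disabled contact is dispensable, but it does not demonstrate corepressor sequestration while the other remains.

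They should then shorten the regulator further, measuring inhibition and binding to both partners. An inhibitory piece that lacks corepressor binding argues against simple titration, although the corepressor could still contribute in the longer protein.

Lastly, they should remove the suspected docking patch from the factor and look for resistance in otherwise matched cells. This is informative only if the altered factor still drives measurable transcription. An unrelated reporter governed by the same corepressor checks for general disruption.

**Question 3. What may the eventual gene list be called?**

If both contacts survive individually, "candidate corepressor-dependent genes" is justified. If one is lost, the differences may reflect that contact, the corepressor or both, and the group should seek a cleaner mutant. With only the present blot, the list describes genes sensitive to the mutation. Even the expanded pull-downs cannot establish unchanged affinity or direct binding.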